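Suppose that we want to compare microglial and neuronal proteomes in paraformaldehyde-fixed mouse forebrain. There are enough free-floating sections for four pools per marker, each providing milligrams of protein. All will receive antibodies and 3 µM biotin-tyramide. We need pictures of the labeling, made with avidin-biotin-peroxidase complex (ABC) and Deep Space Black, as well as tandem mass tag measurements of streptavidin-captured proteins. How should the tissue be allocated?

Two measurements appear to compete for one supply of material. They compete only if the first erases what the second detects, and small chemical groups fixed to larger molecules are often remarkably persistent. Antibodies against a sugar-bearing lipid, for instance, can light up a protein blot that was expected to be blank, probably because similar sugars on proteins withstand electrophoresis and transfer.

Here the persistent group is biotin. Although ABC binds it and the chromogen darkens the tissue, the proteins remain recoverable, probably because heat and detergent unfold avidin. Reserving a pool solely for pictures would surrender a usable replicate and increase the standard error by about 15%.

All four pools should therefore go to proteomics. After biotinylation, quench with 3% hydrogen peroxide for an hour and wash. Give one pool per marker ABC for 30 minutes, wash, develop, and photograph without permanent mounting. Sonicate every pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour. Capture at 2% SDS, alongside a no-primary control. Because subtle effects have not been excluded, verify on a clustered heatmap that each stained pool joins its own cell type.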